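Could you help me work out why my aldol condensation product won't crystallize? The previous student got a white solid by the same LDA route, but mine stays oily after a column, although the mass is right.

My best bet is that your product contains some of the other alkene isomer, which has the same mass, often coelutes and can prevent crystallization. Next most likely is residual solvent or grease, followed by a pure oil that simply hasn't nucleated.

Compare your proton NMR with the previous student's. A second set of vinyl signals suggests an E/Z mixture, which calls for a shallower column gradient, with fractions checked before pooling. For solvent, evaporate from pentane a few times and leave it under high vacuum overnight, provided the product isn't volatile. Grease can be flushed off a silica plug with hexanes before you elute the product. If the main signals differ, check for a regioisomer or the undehydrated aldol, which can lose water in the mass spectrometer and mimic your enone.

If the spectra match, seed the oil with a speck of the old solid, as even the residue in an empty vial can work. Otherwise, cover 20 to 50 mg with cold pentane and scratch the glass. Then try the student's recrystallization solvent, or dissolve it in minimal ether, add hexanes until just cloudy, and cool slowly to −20 °C. If it oils out, dilute slightly and cool more gradually.

Check the recorded melting point too. Something melting near 30 °C may stay oily, and a clean oil is fine to carry forward.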